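A rapid test strip is meant to catch a target on a line and make it visible with gold-labelled antibody. If the same antibody does both jobs, adding more of the gold version can fade the line. It probably covers the target's binding sites before the line gets its turn.

Now think of engineers fastening enzymes to fat droplets in yeast. Two attachments that each help can together give less product than the better one alone, probably because there is only so much surface. In each story, something capable seems to be denied its share.

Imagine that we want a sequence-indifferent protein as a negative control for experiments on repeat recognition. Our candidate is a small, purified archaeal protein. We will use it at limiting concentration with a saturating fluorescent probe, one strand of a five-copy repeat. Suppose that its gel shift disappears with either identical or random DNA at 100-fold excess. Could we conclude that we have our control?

Notice that we have multiplied the demand while holding the supply still. Whoever is outnumbered then does badly, even with the stronger grip. Our protein is the strip's target, or the droplet's surface, and the random DNA takes it from the probe. Give the probe a tenfold advantage and you still keep only about 9% of the band. We could end up with a repeat-recognising protein as our negative control.

So we can't conclude that yet. Strong selectivity can hide behind this result, though the evidence doesn't tell us how commonly. And while a strip can be improved by using less detector, no dilution of our competitor will reveal a preference for the opposite strand. Measure binding directly to each strand, to the duplex, and to scrambles matched in length and composition. Titrate across each dissociation constant. Only similar affinities across that panel would support calling the protein nonspecific among those sequences.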